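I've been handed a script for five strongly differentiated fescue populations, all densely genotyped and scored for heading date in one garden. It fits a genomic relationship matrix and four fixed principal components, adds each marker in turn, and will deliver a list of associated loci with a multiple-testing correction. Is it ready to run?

Fixed ancestry terms alongside a relationship matrix make me pause. Carried into a population absent from training, they can spoil a genomic ranking, probably in part because unshrunk slopes travel badly. Labs disagree on this, so for that job I'd default to an intercept alone and check by holding out entire populations, since random folds can hide the damage.

But the damage requires a prediction, and I'm ranking no unmeasured plants. I'm testing markers, where uncorrected ancestry can make any allele common in an early population look like a heading locus. Structure correction belongs in this analysis. I'll keep the four components and the matrix, and run it as written.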